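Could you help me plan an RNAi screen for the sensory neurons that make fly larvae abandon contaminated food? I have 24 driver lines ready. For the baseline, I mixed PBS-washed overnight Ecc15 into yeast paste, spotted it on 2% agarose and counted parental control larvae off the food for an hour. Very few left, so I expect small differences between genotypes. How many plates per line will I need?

Redo the baseline before sizing the screen, because agarose can erase the response you want to knock down. Overnight Ecc15 apparently must resume metabolism to become repellent, and yeast paste alone is insufficient. Spot the mixture on LB agar, leave it for 30 minutes at room temperature, then add larvae and count departures in darkness for at least 2.5 hours. Run agarose alongside, plus clean yeast on LB. Most parental larvae should leave the contaminated LB patch. Once they do, calculate plate numbers from that response and its variability.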